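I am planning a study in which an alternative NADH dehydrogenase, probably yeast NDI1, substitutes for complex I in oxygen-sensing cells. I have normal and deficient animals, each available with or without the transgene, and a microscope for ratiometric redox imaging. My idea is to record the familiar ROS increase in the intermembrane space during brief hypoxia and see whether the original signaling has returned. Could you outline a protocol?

Build the protocol around the side of the inner membrane that your replacement enzyme faces. For NDI1, this is the matrix. In mouse glomus cells, NDI1 brings back the intermembrane increase while converting the usual matrix decrease into an increase. Your proposed recording would capture only the part that looks normal.

The probable explanation is that hypoxia leaves ubiquinone reduced, so NDI1 stalls and spills enough electrons to outweigh the declining ROS output of matrix dehydrogenases. Escaping peroxide could then imitate the native signal.

1. Express roGFP in the matrix. Add intermembrane recordings in separate cells if resources allow, remembering that they cannot identify the source.

2. Eliminate any coexpressed GFP marker, which would distort the ratio.

3. Record without interruption as you lower oxygen to about 15 mmHg and restore it. After background subtraction, form the excitation ratio R = F400/F484. Calculate ΔR = R(hypoxia) − R(baseline), reading while oxygen is still low. Once the trace recovers, confirm that 0.1 mM hydrogen peroxide oxidizes the sensor.

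4. Compare signs across all four genotypes, using pilot recordings to estimate magnitude and scatter. In glomus cells, expect negative values in both groups without NDI1 and positive values in both groups with it. Normal animals carrying the transgene therefore cannot represent native signaling.

5. Measure NADH autofluorescence with and without 1 µM rotenone. If complex I carries the response, the drug elevates NADH and hypoxia adds nothing further. If NDI1 carries it, the drug has little effect and hypoxia still raises NADH. That rise may also be quicker than normal.

Report a reversible matrix increase restricted to NDI1 cells as rescue with altered ROS compartmentalization. Since NADH signaling also recovers, it does not establish ROS as the cause. The supporting evidence is narrow and glomus mitochondria are unusually oxygen-sensitive, so determine the direction anew for other cells, other enzymes or prolonged hypoxia.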